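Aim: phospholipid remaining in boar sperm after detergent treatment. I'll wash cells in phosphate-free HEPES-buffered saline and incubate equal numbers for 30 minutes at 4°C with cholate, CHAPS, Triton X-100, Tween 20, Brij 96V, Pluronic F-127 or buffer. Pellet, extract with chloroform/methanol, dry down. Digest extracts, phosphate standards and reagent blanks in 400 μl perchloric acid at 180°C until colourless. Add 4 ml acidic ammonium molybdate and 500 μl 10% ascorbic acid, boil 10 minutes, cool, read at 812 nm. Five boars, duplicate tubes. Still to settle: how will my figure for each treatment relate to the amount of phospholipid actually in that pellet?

Chloroform/methanol takes phospholipids into the organic phase, leaving DNA, phosphoproteins, nucleotides and inorganic phosphate in the aqueous phase or at the interface. Hot perchloric acid converts lipid phosphorus to orthophosphate, and molybdate plus ascorbate gives a blue colour proportional to it. Most phospholipids carry one phosphorus each. Cardiolipin carries two but is a minor component.

Could detergent carried over in the pellet skew particular treatments? It would have to contribute phosphorus or survive to disturb colour development. None of these six contains phosphorus, and digestion to colourless destroys the small organic residue before molybdate goes in. The wash adds no phosphate, and the blanks cover the reagents.

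So, within the standard range, each figure should closely match the phospholipid in that pellet, at about one mole per mole of phosphate, whichever detergent was used. I'll average the duplicates, report nmol lipid phosphorus per 10⁸ starting cells, and express each treatment as a percentage of the same boar's buffer control (n = 5).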